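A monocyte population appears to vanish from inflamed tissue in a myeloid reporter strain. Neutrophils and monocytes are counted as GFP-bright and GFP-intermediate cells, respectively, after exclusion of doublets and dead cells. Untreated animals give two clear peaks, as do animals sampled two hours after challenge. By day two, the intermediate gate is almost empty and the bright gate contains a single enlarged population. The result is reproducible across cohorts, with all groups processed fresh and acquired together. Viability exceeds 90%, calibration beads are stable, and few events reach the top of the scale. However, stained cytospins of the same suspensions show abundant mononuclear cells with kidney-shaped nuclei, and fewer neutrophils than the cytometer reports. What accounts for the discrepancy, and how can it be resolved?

The monocytes are most likely still present but have become bright enough to enter the neutrophil gate. Reporters such as LysM-GFP track promoter activity, which can rise as monocytes activate and mature into macrophages, so gates that work at rest and at two hours can fail by day two. That would explain the enlarged single peak and the cytospins. Increased autofluorescence may contribute, and a reporter-negative mouse at day two will show how much.

For a quick check, plot the existing GFP-bright events by forward and side scatter, looking for larger, less granular cells alongside the neutrophils, although the two may overlap.

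To resolve it, repeat the time course with Fc block, a viability dye, and antibodies to CD45, CD11b, Ly6G, Ly6C and CD64 or F4/80, adding Siglec-F to exclude eosinophils. Avoid Gr-1, which recognizes both Ly6G and Ly6C. Among CD11b-positive cells, count Ly6G-positive cells as neutrophils, then divide the remainder into Ly6C-high monocytes and maturing cells that are losing Ly6C and gaining macrophage markers. Their GFP histograms will probably largely overlap with neutrophils by day two. Shifts can vary with the reporter, tissue and challenge, so compare each population with its untreated baseline to confirm which moved. If doubt remains, sort the bright cells by Ly6G and examine cytospins of both fractions.

Report absolute numbers using the antibody gates and counting beads. For completed cohorts, report the two day-two GFP gates together as myelomonocytic cells, and estimate subset numbers from total cell counts and a cytospin differential of at least 300 cells.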